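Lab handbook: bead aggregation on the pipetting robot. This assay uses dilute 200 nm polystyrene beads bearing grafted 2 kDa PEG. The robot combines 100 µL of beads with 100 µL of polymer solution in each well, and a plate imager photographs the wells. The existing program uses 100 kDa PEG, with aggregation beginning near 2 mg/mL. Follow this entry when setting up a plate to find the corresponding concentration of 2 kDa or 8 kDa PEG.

1. Center the plate on 40–50 times the long-chain onset, here 80–100 mg/mL. Conventional scaling predicts far less and would probably give a whole plate of negative wells. The factor applies directly to mg/mL.
2. Load a 300 mg/mL stock, because mixing halves it and 200 mg/mL would only just reach onset. Pipette slowly, as this solution is viscous.
3. Program source wells at 0, 80, 120, 160, 200, 250 and 300 mg/mL. These give final doses of 0, 40, 60, 80, 100, 125 and 150 mg/mL.
4. Use the working bead concentration and keep the imager near 20 °C, since both concentration and temperature can alter flocculation.
5. Score sediment on the well bottom. Short chains tend to cause rapid bulk separation, so software that searches for branched clusters may miss it.
6. Dilute a positive well below onset and mix. Redispersion is expected if depletion is responsible.
7. Run finer steps around the first positive well, or higher doses if none responds. The factor is weakly established and may not transfer to other coatings.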